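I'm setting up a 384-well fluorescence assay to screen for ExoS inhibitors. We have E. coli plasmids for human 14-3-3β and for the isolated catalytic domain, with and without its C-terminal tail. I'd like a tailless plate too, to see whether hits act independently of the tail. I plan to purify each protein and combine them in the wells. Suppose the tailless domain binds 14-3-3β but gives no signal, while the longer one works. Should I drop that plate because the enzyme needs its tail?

Keep the plate, and prepare its enzyme by co-expressing the tailless domain with 14-3-3β and purifying them together. This truncation binds its partner yet is inactive after mixing, whereas the co-expressed complex is active in vitro. Success with the longer domain validates mixing for that construct alone.

In a pilot plate, compare the complex with the mixed proteins, matching strain, induction, enzyme concentration and partner excess. Include a co-expressed, catalytically dead mutant so that you don't end up screening against a contaminant. Watch the cultures, since active ExoS complexes harm E. coli.

Is this sure to work? You can rely on co-expression giving an active form of this particular truncation, and on the tail being dispensable for activity in vitro. Whether you get the full catalytic rate isn't established, so don't assume that the two plates will give equal signals.

Use the pilot to measure your signal, then screen with the co-purified complex on the tailless plate and simple mixing on the other.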